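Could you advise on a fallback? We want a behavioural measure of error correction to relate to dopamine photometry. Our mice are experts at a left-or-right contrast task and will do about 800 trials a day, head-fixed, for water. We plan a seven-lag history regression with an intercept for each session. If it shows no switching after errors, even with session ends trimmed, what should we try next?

I would first question the use of one set of weights for a whole day's behaviour. When contributors differ, their sum can conceal what each is doing. Vision researchers meet this when flickering bars drive many inputs to a neuron at once, and the combined response hides the inputs' individual shapes.

Your contributors are engaged choices and episodes in which the mouse ignores the stimulus and stays on one side. In experts those episodes provide an outsized share of errors, so they can erase switching or reverse it into repetition. You might wrongly conclude that dopamine has no correction to explain. Intercepts and trimming can both miss a brief episode followed by recovery.

Check whether your error weights are positive and nearly level across lags, and whether repetition rises with each additional error. Then make trial-by-trial state estimation your primary analysis. Fit a hidden Markov choice model with stimulus and bias inputs, allowing separate left-biased and right-biased states. Take trials with over 0.8 probability of engagement, refit with lags from the original sequence, and relate photometry to those weights, whichever sign they have.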